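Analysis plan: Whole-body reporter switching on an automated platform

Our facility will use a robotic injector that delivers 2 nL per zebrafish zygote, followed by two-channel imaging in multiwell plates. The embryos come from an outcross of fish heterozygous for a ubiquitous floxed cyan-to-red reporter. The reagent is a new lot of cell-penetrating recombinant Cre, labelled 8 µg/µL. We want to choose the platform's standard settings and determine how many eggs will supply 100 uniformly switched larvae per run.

Dose. The working target will be 1 ng of TAT-Cre protein per embryo, because dose largely decides the outcome. We will not borrow the 50–100 pg used for mRNA. Transcripts are translated repeatedly, whereas protein is not replenished, which probably explains why such amounts give no visible switching. We expect mostly mosaics at 0.5 ng and the loss of about half the embryos at 10 ng.

Preparation. Concentration in µg/µL equals dose in ng divided by volume in nL. A 2 nL injection therefore needs 0.5 µg/µL, a 1:16 dilution of our stock. We will dilute in ultrapure water on ice that morning.

Delivery. We will verify the drop volume and aim the robot at the cell during the one-cell stage. Filling the chorion does not work, despite the tag.

Calibration. The target rests on one commercial lot and one reporter, true doses may be up to twice the nominal ones, and the onset of toxicity between 1 and 10 ng is unknown. We will therefore compare 0.5, 1, 2 and 5 ng by loading 0.25, 0.5, 1 and 2.5 µg/µL. Each clutch will also supply uninjected and mock-injected controls.

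Scoring. At four days, we will record deaths and malformations and image both channels. A carrier will count as fully converted only if red is even and cyan is absent, because mosaics are also red.

Decision. We will adopt the dose with the highest yield, defined as the healthy fraction multiplied by the fully converted fraction of healthy carriers. If later runs are healthy but mostly mosaic, we will double the dose. If losses clearly exceed those of controls, we will lower it.

Numbers. Carriers required equal larvae wanted divided by yield. An expected yield near two thirds implies about 150 carriers. We will allow 200 and inject 400 eggs, since half will lack the reporter.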